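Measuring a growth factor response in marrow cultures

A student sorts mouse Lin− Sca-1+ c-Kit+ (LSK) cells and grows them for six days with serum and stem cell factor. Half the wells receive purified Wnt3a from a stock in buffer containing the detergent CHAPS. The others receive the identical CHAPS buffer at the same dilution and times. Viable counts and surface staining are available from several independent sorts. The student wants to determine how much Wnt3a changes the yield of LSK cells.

A treated-to-control ratio measures a protein's added effect when everything delivered with the protein is also present in the control. The analysis therefore begins with the formulation.

Wnt3a is hydrophobic and is sometimes supplied on nanodisks of phospholipid and apoA-I. In that form it needs an empty-disk control, because the particles alone can increase total cells and absolute LSK numbers during several days of culture, without detectable stabilization of β-catenin. The evidence is limited, so the effect should be measured wherever such disks are used. It cannot be inferred from HDL's suppression of progenitors in mutant mice or LDL-stimulated cultures, and overlooking it can exaggerate the cargo's contribution.

The student's Wnt3a is dissolved in detergent, and the control wells receive that detergent in equal amounts. No disks were added to either arm. The existing vehicle control is therefore the correct reference, and the standard analysis applies.

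1. Gate viable single cells, and apply consistent lineage, Sca-1 and c-Kit gates to both arms.
2. Obtain each well's LSK yield by multiplying its viable cell count by the proportion of viable cells in the LSK gate.
3. Average the replicate wells for each arm within a sort. The sort is the independent unit.
4. Divide the Wnt3a mean by the vehicle mean for each sort, for both total cells and LSK cells.
5. Compare log counts with a paired test, and present the geometric mean ratio with a confidence interval.
6. Display both absolute counts, because percentages alone can hide growth of the LSK population.

An LSK ratio reliably above one means that Wnt3a increased LSK yield under these culture conditions. That conclusion concerns cells with a particular surface phenotype. Whether the cultures contain more functional stem cells must be settled by transplantation.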